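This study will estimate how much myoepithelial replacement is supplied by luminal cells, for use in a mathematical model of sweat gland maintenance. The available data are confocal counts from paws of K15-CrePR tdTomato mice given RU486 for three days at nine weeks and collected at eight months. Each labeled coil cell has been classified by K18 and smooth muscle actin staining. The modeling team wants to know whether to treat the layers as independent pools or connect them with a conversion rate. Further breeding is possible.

Induction took place at nine weeks, when K15 is active in both coil layers. The promoter appears to lose selectivity with maturity, and even two days of adult RU486 can mark myoepithelial cells that persist for months. A model fitted to these counts would treat directly labeled cells as converted cells and could return a substantial rate when the true rate is zero. The existing data will therefore describe whole-coil labeling only. Conversion will be assessed in a new cohort induced during gland morphogenesis.

1. Pups will receive daily RU486 on postnatal days 5–9 at a dose established in a pilot. Control litters will receive vehicle and be housed apart.
2. Because laboratories' results are inconsistent, and dose or reporter may contribute to the age effect, the pilot will include adult-induced tdTomato mice. The analyst will check that these show the expected labeling of both layers.
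3. Baseline paws will be taken on day 22, stained for K18 and smooth muscle actin, and imaged as confocal stacks. Each animal's off-target fraction will be M/T, where M is its labeled myoepithelial count and T is its total labeled coil count.
4. The study will continue only if M/T is near zero and luminal labeling clearly exceeds the vehicle level. Failure will prompt a reduced dose within the same window or validation of another luminal driver.
5. Induced littermates will receive no additional drug and will be collected at eight months. Vehicle animals of equal age will provide the estimate of accumulated leak.
6. Baseline and endpoint will be compared with the mouse as the unit of analysis. Coil, duct and epidermis will be tabulated separately.

A conversion term will be considered only if endpoint myoepithelial labeling exceeds what initial contamination and leak could produce. Otherwise, the model will retain independent pools, and the report will state that conversion was not detected.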